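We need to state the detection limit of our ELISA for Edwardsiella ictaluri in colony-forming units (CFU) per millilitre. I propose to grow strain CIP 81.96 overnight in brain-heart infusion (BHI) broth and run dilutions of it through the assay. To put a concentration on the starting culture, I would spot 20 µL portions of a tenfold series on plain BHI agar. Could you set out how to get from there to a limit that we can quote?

Change the counting agar first. CIP 81.96 produces patches on plain BHI agar, leaving you with no colonies to count and no concentration to attach to any ELISA well. With bovine liver catalase at 100 U/mL in the agar, it produces countable colonies.

1. Bring autoclaved BHI agar down to 45–50 °C. Add 100,000 units of fresh, filter-sterilized catalase per litre, which is 40 mg if the powder contains 2,500 U/mg.
2. Pour without delay, and keep the plates chilled and away from light.
3. Grow the culture in ordinary BHI broth. Take the ELISA material and the counting sample at the same moment.
4. Place several 20 µL spots of each tenfold dilution on the catalase agar. Count after overnight incubation at 30 °C, and include any further colonies visible at 48 hours.
5. Calculate the starting CFU/mL as mean colonies per spot × dilution factor ÷ 0.020 mL.
6. Run replicate ELISA dilutions alongside blanks. Find the greatest dilution that meets your predefined detection rule, such as 95% of replicates above the cutoff.
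7. Divide the starting CFU/mL by that dilution factor. Quote this as the limit, naming the strain and the counting medium. Any proportional error in the plate count becomes the same proportional error in the limit.

The scientist writes back, "What actually makes it grow in patches? Would you advise something else if the explanation turned out to be wrong?"

The expert replies, "The cause hasn't been pinned down. Catalase breaks down hydrogen peroxide, so perhaps peroxide in the agar stops lone cells while crowded ones shield each other. It could also be that colonies just spread and merge without any cells being lost. My advice is the same either way, because the supplemented plates give this strain separate colonies. Make the catalase agar and base your limit on it."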